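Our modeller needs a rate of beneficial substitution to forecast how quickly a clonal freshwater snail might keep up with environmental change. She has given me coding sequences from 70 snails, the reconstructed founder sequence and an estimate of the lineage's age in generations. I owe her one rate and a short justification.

Her forecast inherits any error in my adaptive count, a = kA − kS × PA/(PS + 1), where k is fixations, P polymorphisms, A non-synonymous and S synonymous. In clones, sweeps also fix slightly damaging mutations. Counting only polymorphisms at 15–75% derived frequency misses their trace, which could make her snails adapt too quickly.

Before dividing by generations, I will check whether the polymorphism ratio falls clearly from rare to intermediate variants and whether the 15–75% count is positive. If so, I will add the unfixed variants above 75%. Dominant clonal interference would argue for excluding them, while dominant background selection could leave either rate much too low. She should run both.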